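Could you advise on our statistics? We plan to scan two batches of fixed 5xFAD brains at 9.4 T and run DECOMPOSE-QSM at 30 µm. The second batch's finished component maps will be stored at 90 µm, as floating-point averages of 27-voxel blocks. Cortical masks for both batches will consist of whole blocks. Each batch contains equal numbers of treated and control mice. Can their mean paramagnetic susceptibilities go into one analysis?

Batch effects are the natural worry, but treatment is balanced within each batch.

Two voxel sizes do make me pause, since separating opposed sources from blurred data can change their apparent proportions. In cortex like yours, reconstructing at 90 µm instead of 30 µm boosts the paramagnetic mean and weakens the diamagnetic one, resembling added iron. Small plaques and their fields are probably too poorly resolved.

That requires coarse data to enter the reconstruction, and none of yours do. Your components are separated at 30 µm and only then averaged. The mean of equal-sized block means is exactly the mean of the original voxels, and your masks split no blocks. Go ahead with the stored maps, using one cortical mean per mouse in your ordinary model of treatment and batch.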